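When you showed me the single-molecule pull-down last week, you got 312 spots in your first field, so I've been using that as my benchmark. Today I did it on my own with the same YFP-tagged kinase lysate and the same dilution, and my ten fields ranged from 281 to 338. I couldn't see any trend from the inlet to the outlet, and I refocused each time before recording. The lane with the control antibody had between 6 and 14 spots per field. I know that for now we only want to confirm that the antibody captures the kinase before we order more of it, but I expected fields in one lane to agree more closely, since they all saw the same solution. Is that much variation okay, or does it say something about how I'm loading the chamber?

That much variation is fine, and it doesn't suggest any problem with your loading. Molecules land at random, so even fields that saw exactly the same solution contain different numbers. The expected standard deviation is about the square root of the count, which is 18 for roughly 310 spots. Ten fields typically span about three standard deviations, or 54 spots, and yours span 57. Last week's 312 was one draw from the same sort of spread, and it sits right in the middle of your range.

Uneven loading would usually show up as a gradient along the lane or as obviously bare patches. Your counts have no such trend, and they are about 30 times higher than the control, so the antibody is clearly capturing the kinase.

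Record the mean and standard deviation for both lanes as your new benchmark, and go ahead with the order. Ask for the same lot if it's available, especially if the antibody is polyclonal.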